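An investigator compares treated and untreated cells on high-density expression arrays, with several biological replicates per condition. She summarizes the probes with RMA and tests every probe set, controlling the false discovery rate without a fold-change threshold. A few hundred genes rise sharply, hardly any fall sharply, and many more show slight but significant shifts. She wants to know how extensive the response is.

**1. What should she examine before counting hits?**

She should plot the difference in mean log2 expression (M) against the average (A), with a lowest-to-highest intensity trend fitted by lowess. RMA can leave intensity-dependent skew, and one-sided responses seem particularly prone to it. If the hits follow a bend away from zero, most could be unchanged genes with small variances.

**2. How should she remove such a bend?**

She ranks the N noncontrol probe sets within each array and discards the (N − 5000)/4 with the greatest rank variance across arrays. She does this four times in all, re-ranking each time. Each probe set's reference r is its mean with 25% trimmed from each end. For each array's values x, she fits lowess (span 0.25) to x − r against (x + r)/2 using the 5,000 survivors, subtracts the curve from every value, and retests.

**3. Why not fit all genes, or select them in one pass?**

Induced genes would pull an all-gene curve toward themselves, erasing real signal. They also displace their unchanged neighbors' ranks, which re-ranking progressively repairs.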